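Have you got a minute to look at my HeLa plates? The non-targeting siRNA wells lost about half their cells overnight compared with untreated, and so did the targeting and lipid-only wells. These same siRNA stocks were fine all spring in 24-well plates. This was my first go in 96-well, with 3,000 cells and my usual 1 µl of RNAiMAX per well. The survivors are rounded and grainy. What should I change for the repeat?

It's almost certainly too much RNAiMAX. The lipid-only wells died too, which clears your siRNAs. A 96-well has about a sixth of the area and a fifth of the volume of a 24-well, so your usual 1 µl became roughly five times the dose.

For the repeat, I'd use:

- About 0.2 µl RNAiMAX per well, diluted as a master mix so you aren't pipetting tiny volumes.
- 1 pmol siRNA per 100 µl well for 10 nM, or whatever final concentration worked in spring. Check that you scaled this down too.
- 20 µl of complexes in Opti-MEM, left for 5 to 20 minutes, plus 80 µl of antibiotic-free medium with serum.
- 3,000 to 5,000 cells per well. Your number is reasonable for a 72-hour assay, but sparse cells are more sensitive, so aim for about a sixth of your 24-well seeding number.

On the same plate, try 0.1, 0.2 and 0.3 µl of lipid in triplicate, each with lipid-only, non-targeting and positive control siRNA wells, alongside untreated cells. Look at them the next morning and measure knockdown at 48 to 72 hours. Choose the lowest dose that gives good knockdown while keeping non-targeting counts above about 80 to 90% of untreated. PLK1 or KIF11 siRNA is handy if you have it, since successful delivery shows up as rounding and cell loss while the non-targeting wells stay healthy.

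If you still see toxicity, change the medium after 4 to 6 hours or seed more cells. Include wells given only Opti-MEM and handled identically, because small wells dry quickly after aspiration and cells are easily washed off. Fill the outer wells with PBS to limit evaporation.

I wouldn't take data from the current plate, since those survivors are too stressed to give a meaningful phenotype.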